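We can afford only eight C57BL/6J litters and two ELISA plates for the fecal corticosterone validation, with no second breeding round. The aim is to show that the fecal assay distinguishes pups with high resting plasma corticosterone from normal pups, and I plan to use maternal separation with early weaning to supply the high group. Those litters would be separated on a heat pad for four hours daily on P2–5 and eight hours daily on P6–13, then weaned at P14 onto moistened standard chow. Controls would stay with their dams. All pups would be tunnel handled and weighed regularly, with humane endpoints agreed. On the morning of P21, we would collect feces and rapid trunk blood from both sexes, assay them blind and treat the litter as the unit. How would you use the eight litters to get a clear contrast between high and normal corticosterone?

Your validation needs plasma corticosterone to be high on the morning of P21, and separation with early weaning does not reliably ensure that. The last separation would be eight days earlier and weaning a week earlier. I would expect a rise around P14, but it could subside once the pups are feeding well. Lasting effects of early adversity may appear in responses to a new stressor while resting levels remain normal. Pups that do stay high might be underfed, which also changes fecal output and gut transit.

Your sampling is not the main worry. Rapid trunk blood limits the handling response, a fixed morning collection controls the daily rhythm, and tunnel handling and blinding are sensible. The heat pad reduces chilling, too. But none of these creates a high group. With four litters per arm, a modest difference could disappear among litter effects, leaving you with overlapping plasma values, an untested fecal assay and no animals for another attempt.

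Giving corticosterone directly is much more dependable. Drinking water is a poor route here because suckling pups drink variably, and unabsorbed hormone could enter the feces without ever reaching plasma. A single injection would give a passing spike. A small subcutaneous slow-release implant should provide sustained elevation and normal metabolism before excretion. It would test detection of high circulating hormone, which is your stated aim, though it would not establish sensitivity to mild natural stress. I am fairly confident of a clear contrast, with dose being the main uncertainty.

I would drop the separation and keep all eight litters with their dams. With the revised procedure approved, give one male and one female per litter corticosterone implants around P18, and give matched littermates placebo implants. Collect paired samples at P21 and analyze the differences within litters. Those 32 pups should fit in duplicate on one plasma plate and one fecal plate. Run the earliest litter first, using a few removable strips to confirm that the dose raises plasma levels before you commit the other seven.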